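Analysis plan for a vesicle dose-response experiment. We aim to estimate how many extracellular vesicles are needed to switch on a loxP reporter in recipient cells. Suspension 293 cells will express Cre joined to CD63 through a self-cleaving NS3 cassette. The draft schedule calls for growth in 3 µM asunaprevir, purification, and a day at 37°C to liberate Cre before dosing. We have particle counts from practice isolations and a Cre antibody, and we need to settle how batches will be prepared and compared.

Make the dosing batches without asunaprevir. Uninhibited cleavage appears slow enough for some fusion to enter forming vesicles and release Cre there. The draft schedule would supply almost entirely tethered Cre, and even 72 hours of warming frees no appreciable extra, so a flat dose-response curve could be mistaken for failed uptake.

Harvest serum-free cultures at 48 hours. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash, then use fresh or store at −80°C. Include a small inhibited culture to mark the fusion and an unanchored Cre culture to measure passive loading.

Blot each batch and calculate cleaved fraction = free / (free + fusion). Express doses as both particles and free Cre, since a high fraction can hide poor loading. Confirm that free Cre resists proteinase K unless detergent is added.

Test delivery with and without about 50 µM chloroquine, after titrating toxicity, because endosomal escape may limit activity. The loading evidence is limited to representative Cre blots from one producer line, so we will assume no release threshold.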